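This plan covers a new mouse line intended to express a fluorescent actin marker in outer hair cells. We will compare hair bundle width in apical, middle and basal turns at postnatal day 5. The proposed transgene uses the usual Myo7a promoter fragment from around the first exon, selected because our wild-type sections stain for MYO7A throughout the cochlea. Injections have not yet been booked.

We will replace the promoter before injection. It reproduces only the canonical isoform's pattern, which is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones. Basal staining probably reflects a different transcription start, so the proposed line would leave our basal sample unlabeled. We will instead cross a CAG-loxP-stop-loxP marker line to Atoh1-Cre. Bundle comparisons will proceed only after we confirm outer hair cell labeling in each turn at day 5, using positive fractions and marker intensity divided by MYO6.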